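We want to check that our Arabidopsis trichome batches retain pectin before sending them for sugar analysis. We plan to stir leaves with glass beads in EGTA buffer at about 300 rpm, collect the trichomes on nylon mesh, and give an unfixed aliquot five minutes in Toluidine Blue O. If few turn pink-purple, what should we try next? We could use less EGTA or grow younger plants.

Your check applies a short, fixed exposure to material that has hardly been disrupted. Under those conditions a weak response may reflect how far the reagent has travelled, and say little about how much there is to find. Chemists meet this with coarse cellulose powders, which give too little glucose after the standard hour in acid, probably because it soaks in slowly. Milled and given longer, they yield more.

In your tube, the dye has to get into whole trichomes, which stirring probably leaves uninjured. The test will understate their pectin, and you could discard good batches or rework a sound buffer.

Try a longer stain before either change. Although vortexed trichomes are mostly pink-purple by five minutes, stirred ones are mostly clear or faint then and are stained after an hour. Add 20 µL of 0.02% dye to 20 µL of rinsed suspension and leave it capped for 60 minutes at room temperature, away from light. Ruthenium Red offers an independent pectin check that isn't visibly affected by the release method. Suspect the EGTA only if that and the extended stain both stay weak.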